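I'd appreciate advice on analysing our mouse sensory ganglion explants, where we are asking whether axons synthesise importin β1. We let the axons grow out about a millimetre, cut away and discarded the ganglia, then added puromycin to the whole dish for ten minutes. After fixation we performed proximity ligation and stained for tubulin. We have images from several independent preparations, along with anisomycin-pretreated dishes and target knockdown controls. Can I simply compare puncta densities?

Yes. Whole-dish labelling becomes ambiguous when axons remain attached to cell bodies, which can contribute distal signal within minutes. You removed the ganglia before adding puromycin, so that source is gone and compartment-specific pulses would add nothing.

Count puncta within the axonal tubulin mask, divide by its area and compare with the anisomycin dishes, treating each preparation as one replicate. Signal above that background, which falls with knockdown, supports synthesis of importin β1 in axons. Individual puncta need not mark exact translation sites, because labelled chains leave the ribosome.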